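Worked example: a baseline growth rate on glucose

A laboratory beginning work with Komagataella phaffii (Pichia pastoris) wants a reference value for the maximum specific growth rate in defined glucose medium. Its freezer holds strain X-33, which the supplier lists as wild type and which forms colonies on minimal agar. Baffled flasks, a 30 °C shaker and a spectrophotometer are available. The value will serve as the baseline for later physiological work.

It is tempting to omit amino acids, but colonies on minimal agar show only that growth is possible. X-33 is a bradytroph, meaning that it grows slowly without a particular nutrient. Its His4 enzyme has glycine in place of the conserved cysteine at position 557 (C557G). An unsupplemented culture may therefore reveal the pace of histidine synthesis and understate what glucose can support.

1. Decide which strain answers the question. For a wild-type reference, obtain the unmutagenized ancestor Y-11430 (CBS7435). X-33 has over 70 other mutations inherited from GS115 and an altered cell wall, none of which histidine corrects.

2. To measure X-33 itself, add filter-sterilized L-histidine to both the preculture and the main culture. This is the essential step. Begin with 40 mg/L in a medium containing 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0.

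3. Check supply against demand. Yeasts make roughly 0.5 g of dry cells per gram of glucose and need 10–15 mg of histidine per gram of cells. This recipe thus requires about 25–38 mg/L, and denser cultures require more.

4. Grow replicates at 0, 40 and 80 mg/L histidine, ideally beside Y-11430. Read the OD hourly and take µ as the slope of ln(OD) against time in the exponential phase, excluding the lag.

5. Calculate the fractional bias as 1 − µ(without)/µ(with). Its size is not well established and must be measured under local conditions.

6. Accept the dose once doubling it no longer raises µ. The ancestor should respond little, and any remaining gap between the strains suggests effects of the other mutations.

7. State the strain and supplement with the rate. Any metabolic model using it should allow histidine uptake, bounded by measured consumption or biomass demand.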